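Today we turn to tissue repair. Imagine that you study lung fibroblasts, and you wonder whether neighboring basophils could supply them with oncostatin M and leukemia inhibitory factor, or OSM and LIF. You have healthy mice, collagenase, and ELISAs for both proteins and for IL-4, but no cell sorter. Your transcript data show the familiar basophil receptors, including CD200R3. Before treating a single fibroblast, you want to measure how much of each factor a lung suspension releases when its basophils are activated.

Your biggest decision is which receptor to trigger. The transcript data tempt you toward Ba13, the antibody against CD200R3, which does activate basophils from other sources. In digested lung, however, expect 1 µg/mL to give you nothing above background. Perhaps the enzymes damage the epitope, perhaps crosslinking is weak, or perhaps lung cells signal differently. We do not know. Trigger FcεRIα with MAR-1 instead, and even unprimed cells from healthy mice can release all three cytokines.

Your next decision is when to stop. Choose 3 hours. IL-4 and OSM remain raised at 24 hours, but by then the LIF signal has gone and spontaneous release has built up.

At the bench, you mince perfused lung into supplemented DMEM with collagenase IV at 1.6 mg/mL and DNase I at 100 µg/mL. Give it 45 minutes at 37°C, drawing it through an 18-gauge needle at the half hour. Strain at 70 µm, lyse the erythrocytes, and put a million cells into each well of a 96-well plate, in about 200 µL of DMEM with serum. Some wells get MAR-1 at 1 µg/mL, some get isotype, and some get medium alone. Three hours later, take the supernatants for ELISA. IL-4 above isotype tells you that activation worked.

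Can you now credit the basophils? You need more evidence, because neutrophils carry OSM transcripts and MAR-1 also binds certain Fcγ receptors. Look for mast cells and other competing sources by flow cytometry, then deplete or purify basophils to settle it. If you move on to injured lungs, count basophils and run isotype wells for every group.

Finally, this advice rests on little evidence, and not every laboratory sees the same pattern. Put Ba13 beside MAR-1 on your first plate, with separate wells for each harvest time, and find out what your own cells do.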